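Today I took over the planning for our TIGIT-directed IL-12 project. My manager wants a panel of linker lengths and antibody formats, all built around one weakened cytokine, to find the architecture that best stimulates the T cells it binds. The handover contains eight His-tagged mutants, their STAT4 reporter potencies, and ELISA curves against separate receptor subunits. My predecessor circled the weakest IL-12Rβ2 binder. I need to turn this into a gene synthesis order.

Before ordering anything, I must find out which mutants have stopped binding cells that display the whole receptor. The circled one could fail an IL-12Rβ2 ELISA and still hold on through IL-12Rβ1. Anti-TIGIT would then be a redundant anchor, and I could spend months comparing formats that all show no benefit.

I'll run anti-His flow titrations of the unfused proteins, covering about 10 pM to 1 µM with wild type as the saturating reference. Receptor-negative cells will give me the background to subtract, and activated T cells will provide confirmation. I want a mutant that hardly binds but still triggers STAT4 when I push the dose. A p40 interface change seems the best bet.

This reasoning has only narrow support, from PD-1 targeting, so I'll make one TIGIT fusion and one irrelevant-antibody partner first. The control EC50 divided by the targeted EC50 should be well above one, and that advantage should disappear when TIGIT is missing or blocked. Once I see that, I can order the full panel around that mutant.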